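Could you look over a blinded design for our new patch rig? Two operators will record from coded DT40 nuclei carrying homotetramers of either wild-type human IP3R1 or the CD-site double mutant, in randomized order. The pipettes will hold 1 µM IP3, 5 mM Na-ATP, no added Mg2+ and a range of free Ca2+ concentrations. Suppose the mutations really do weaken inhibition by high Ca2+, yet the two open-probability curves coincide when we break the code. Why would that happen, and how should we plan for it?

Your pipette solution can produce exactly that outcome. Without added Mg2+, a CD-site mutant can shut down like wild type at 5 mM Na-ATP, yet stay more active than wild type above 10 µM Ca2+ when Na-ATP is 100 µM. Blinding offers no protection against this, and the double mutant's defect stays hidden when IP3 is raised from 1 to 10 µM.

The dependence on Na-ATP is established, but its mechanism is unsettled. Free ATP tunes the receptor's Ca2+ sensitivity, and 5 mM may saturate that regulation. Something else that comes with millimolar Na-ATP, such as the extra salt, could also be responsible. Lowering it works in either case, so plan as follows.

1. Make 100 µM Na-ATP, 1 µM IP3 and no added Mg2+ your main condition. Retain 5 mM as a second arm, and have both operators record both genotypes in each.

2. Calculate free Ca2+ for every buffered solution and then measure it. ATP binds Ca2+, so the same additions can give different free concentrations in the two arms.

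3. Cover the wild-type rise, peak and fall in each arm, continuing well beyond 10 µM Ca2+. At low ATP you will lose little peak activity, but the peak will move from below 1 µM to roughly 1–10 µM.

4. After breaking the code, compare genotypes within each ATP level. Similar activation and peak, followed by higher mutant open probability where wild type declines, indicate weakened inhibition.

5. Agree on the reporting now. A gap confined to 100 µM shows that high Na-ATP masked the defect, without telling you how. No gap in either arm should be reported as no defect detected under these conditions.

Add the 100 µM arm to the randomization schedule before anyone starts recording, and report both arms.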